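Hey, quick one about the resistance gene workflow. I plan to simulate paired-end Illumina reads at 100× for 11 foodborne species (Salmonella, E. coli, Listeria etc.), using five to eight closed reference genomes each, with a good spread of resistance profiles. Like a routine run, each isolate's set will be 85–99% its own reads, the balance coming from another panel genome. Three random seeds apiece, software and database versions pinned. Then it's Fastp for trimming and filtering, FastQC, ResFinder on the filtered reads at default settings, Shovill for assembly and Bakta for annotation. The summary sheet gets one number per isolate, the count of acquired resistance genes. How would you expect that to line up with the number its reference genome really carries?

On the face of it, the counts should match. At 100×, error rates are easily overcome and essentially every acquired gene represented in the database should be recovered.

The trouble is the reads from the second genome. A 1–15% share gives that genome roughly 1–15× coverage if the two are similar in size, and Fastp will keep those reads because their quality is fine. ResFinder's defaults ask for about 90% identity over 60% of a gene's length, without requiring its depth to resemble the host's. At 1×, random reads cover roughly 63% of a gene, so detection is hit and miss. At 3× they cover about 95%, and above that nearly every contaminant gene should be called.

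For this to be harmless, the second genome would have to carry nothing the isolate lacks, which will often be untrue in a panel chosen for varied resistance. An isolate with two genes mixed with one carrying six others could be reported as having eight. Shovill and Bakta can't correct calls made upstream on reads, and a single count hides the low depth that would give them away.

I'd keep each hit's depth relative to the chromosome, flag those far below it, and run unmixed controls. As it stands, expect systematic overcounting, with matches mainly where the contaminant adds no new genes or is barely present.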